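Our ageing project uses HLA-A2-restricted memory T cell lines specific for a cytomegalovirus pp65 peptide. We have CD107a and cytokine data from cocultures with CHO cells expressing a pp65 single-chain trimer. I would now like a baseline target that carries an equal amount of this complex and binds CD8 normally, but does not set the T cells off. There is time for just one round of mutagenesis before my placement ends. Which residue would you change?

T cells can respond strongly to a ligand that has lost much of its potency, so an activation assay reaches baseline only when recognition is almost entirely gone. That is why I would change valine 152 of the mature heavy chain to glutamate. V152E can silence cells that still respond to other helix mutants, including the well-known K66A. K66A can also cost you surface expression, tethered peptide notwithstanding.

Put V152E into your pp65 trimer and, in the same round, into a nonstimulatory trimer. Transiently express the pp65 version and run a three-hour coculture. CD107a, IFN-γ and TNF must all be as low as with untransfected CHO. Then repeat this using bright stable clones matched to wild type for A2.

Coexpress the nonstimulatory version with a little wild-type agonist. Enhancement shows that CD8 function survives, and also why your baseline cells must carry no agonist.

Few specificities have been checked with V152E, and your lines may contain several receptors, so validate each donor's line separately.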